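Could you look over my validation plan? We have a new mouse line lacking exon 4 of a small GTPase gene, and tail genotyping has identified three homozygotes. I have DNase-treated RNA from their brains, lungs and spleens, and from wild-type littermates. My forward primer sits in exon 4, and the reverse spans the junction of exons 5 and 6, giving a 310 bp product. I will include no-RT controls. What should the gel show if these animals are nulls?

Before predicting blank lanes, search the mouse genome with the spliced mRNA for intronless matches, including within introns and in other strains' assemblies. Such retrocopies can retain exon 4 and your junction, and they survive the deletion. If one is transcribed, a true null gives your 310 bp band despite clean no-RT controls. This happens with mouse Rap1a.

If no transcribed copy matches your primers, expect blank lanes. If you find a candidate, proceed this way.

1. Align it with your gene and choose an enzyme that cuts only the parental amplicon.
2. Run digested and undigested products from both genotypes, with pure parental product to confirm complete cutting. Wild-type tissues expressing both will show fragments plus an uncut band. Nulls will show only the uncut band, so the missing fragments are your evidence.
3. Sequence several clones of the knockout product and match their variants to genomic loci. Parental sequence suggests contamination, misgenotyping or incomplete deletion.

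In either case, keep the no-RT controls and use primers flanking exon 4 to check for exon-skipped transcripts.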